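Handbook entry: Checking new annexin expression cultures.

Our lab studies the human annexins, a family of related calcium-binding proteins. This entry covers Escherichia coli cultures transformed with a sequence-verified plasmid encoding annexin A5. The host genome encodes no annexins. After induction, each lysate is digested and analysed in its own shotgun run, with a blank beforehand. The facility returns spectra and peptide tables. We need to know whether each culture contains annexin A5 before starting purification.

Use the ordinary rule of two unique peptides. That rule becomes unreliable when one member of a closely related family is scored in samples that contain its relatives but may lack its gene. Such samples can yield stray "unique" peptides, and calls then need both coverage and abundance. Here the host supplies no annexins and the plasmid supplies just one, so the lysate holds no relative to be mistaken for the target.

1. Search against the host proteome, the exact construct and common contaminants. Including everything likely to be in the tube gives each spectrum a chance to match its true source.

2. Filter identifications to a 1% false discovery rate. This limits chance matches in the usual way.

3. Look at the preceding blank. Material can carry over in any experiment, so ask for a wash and reinjection if the blank contains appreciable annexin signal.

4. Check that the usual abundant host proteins were identified. If they are missing, the digest or run has probably failed and says little about expression.

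5. Record annexin A5 as detected when at least two distinct peptides match it and nothing else in the database. The second peptide guards against relying on one mistaken spectrum. There is no need to recalculate coverage or sort cultures into groups on a plot.

6. Record other cultures as not confirmed, and repeat any with a single peptide. Failure to detect the protein may reflect weak induction, so it does not show that the plasmid was lost.

7. Run the soluble fraction of each positive culture on a gel, and proceed to purification if there is a useful band at the expected size. The peptides establish identity, while the gel shows whether there is enough soluble, full-length material to be worth purifying.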